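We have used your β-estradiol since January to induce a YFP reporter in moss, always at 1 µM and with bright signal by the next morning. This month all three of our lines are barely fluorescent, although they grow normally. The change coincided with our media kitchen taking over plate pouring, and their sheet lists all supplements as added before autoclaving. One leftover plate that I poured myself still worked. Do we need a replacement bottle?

Probably not. Your own plate still worked, so the likeliest problem is how the new plates are made. Estradiol should go in after autoclaving, because you cannot count on the full dose remaining active and in solution through the cycle.

Ask the kitchen to cool the medium to about 50 to 55 °C, add 100 µL of 10 mM stock in DMSO or ethanol per litre, and mix well before pouring. That gives your usual 1 µM. Check their stock concentration and dilution too, since a handover error would look the same. Keep stock aliquots at −20 °C, store plates cold and dark, and use them within a few weeks.

To confirm, put one line on a kitchen plate, a fresh plate supplemented after cooling, and a solvent control, using the kitchen's stock for the fresh plate. Bright signal on that plate alone the next morning clears both the stock and the bottle. If it is also dim, make new stock from the powder and repeat in medium you prepare yourself. A replacement is only worth considering if that fails too.

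Meanwhile, you can probably rescue moss already on the kitchen's plates by covering it with a few millilitres of sterile liquid medium containing 1 µM estradiol overnight.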